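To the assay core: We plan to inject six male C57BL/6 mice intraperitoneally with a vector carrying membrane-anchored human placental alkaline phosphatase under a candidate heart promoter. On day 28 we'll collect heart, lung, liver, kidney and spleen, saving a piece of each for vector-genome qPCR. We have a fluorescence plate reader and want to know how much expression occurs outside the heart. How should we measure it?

The usual concern is that an organ may look silent merely because no vector reached it, but your qPCR covers that.

Our concern is that you must distinguish an added activity from a resident one by shutting the resident one down. Such measures tend to weaken an activity without abolishing it, and a sensitive readout picks up the rest. In fruit flies, a drug-stabilised repressor intended to postpone gene knockdown until adulthood lets enough through at 25 °C that adults can emerge already impaired.

For you, the restraints will be heat and an inhibitor, and the escaping activity will be mouse phosphatase. It adds to the fluorescence, so you could reject a good heart promoter as leaky.

Kidney is the known trouble spot, because its own activity can stay high after both treatments. Please add several vehicle-injected mice, and reserve part of every organ for fixation. Heat all homogenates at 65 °C for one hour, then measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine. Convert slopes using placental phosphatase standards, normalise to protein, and calculate each organ's treated mean minus its vehicle mean, with a confidence interval. Stain the fixed pieces whole and in sections, including vehicle tissue and a known positive. Treat a high kidney reading as probable background, and claim renal expression only if an excess over vehicle is backed by staining or reporter mRNA.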